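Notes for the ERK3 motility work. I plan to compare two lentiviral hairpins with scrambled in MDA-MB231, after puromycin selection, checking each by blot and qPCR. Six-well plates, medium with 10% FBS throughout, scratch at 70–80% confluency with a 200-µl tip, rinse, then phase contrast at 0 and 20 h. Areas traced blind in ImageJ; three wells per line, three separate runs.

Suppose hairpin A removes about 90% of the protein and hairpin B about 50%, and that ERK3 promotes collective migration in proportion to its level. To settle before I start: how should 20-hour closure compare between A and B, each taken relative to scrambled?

Hairpin A leaves about 10% of the ERK3 and hairpin B about 50%. If the ERK3-dependent part of migration scales with protein level, A loses 90% of that part and B loses half. Any ERK3-independent movement remains in both.

Could division upset that order? These cells double in roughly 25–35 hours, so numbers could rise by around half during the assay in 10% FBS. However, MDA-MB231 cells crawl quickly, and at 70–80% confluency most daughter cells have room to settle behind the edge, so closure over 20 hours should mainly reflect movement. Only a difference in growth between lines would bias the comparison, and even a 20% slower growth rate changes the final cell number by only about 10%. If knockdown slows division, it pushes in the same direction as the migration defect. Reversing the order would require the stronger knockdown to speed division enormously, which I have no reason to expect.

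I'll express the area closed as a fraction of scrambled within each run, treating the three runs as the replicates. As an illustration, if ERK3 accounts for 60% of control closure, A would reach about 46% of scrambled and B about 70%.

Both knockdowns should therefore close less than scrambled, and A should close least. Provided scrambled has not shut completely before 20 hours, A's shortfall should be roughly 1.8 times B's.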